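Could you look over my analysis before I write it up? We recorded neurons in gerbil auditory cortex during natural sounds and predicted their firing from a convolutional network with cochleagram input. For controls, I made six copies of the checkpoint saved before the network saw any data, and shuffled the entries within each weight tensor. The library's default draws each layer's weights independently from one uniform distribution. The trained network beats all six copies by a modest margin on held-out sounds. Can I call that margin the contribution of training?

A hasty verdict would dismiss your margin as inflated because the controls were shuffled. That objection applies when the shuffled weights are trained ones. They are typically larger than initial weights, and rearranging them can wipe out sound information that a new network retains, making learning look more valuable than it is.

You shuffled weights saved before any training. Within each tensor they are independent draws from the same distribution, so rearranging them gives another equally valid default initialization. The checkpoint holds no learned normalization statistics either. Keep your controls and finish as planned.

Subtract the average of the six control scores from the trained score at each layer, and show the variation among copies. Include the routine regression on the input cochleagram with identical lags, which the early control layers should come close to. Plot your best spectrogram baseline as well, selected on validation sounds with log-mel among the candidates. You can then call the margin the contribution of training. A modest one is expected when the network is handed a cochleagram.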